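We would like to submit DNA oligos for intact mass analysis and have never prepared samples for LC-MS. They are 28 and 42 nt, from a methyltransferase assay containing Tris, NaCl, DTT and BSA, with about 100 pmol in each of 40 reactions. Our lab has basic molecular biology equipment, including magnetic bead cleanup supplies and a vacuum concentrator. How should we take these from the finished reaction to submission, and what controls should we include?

I'd remove the protein, desalt into a volatile ammonium salt and submit the oligos dry. Sodium is the main problem, since its adducts (+22 Da) split the signal and crowd your methylation peaks (+14 Da). Your 100 pmol should be ample, but confirm that the facility runs oligos and ask about its preferred format.

Heat-inactivate, extract with phenol/chloroform and then chloroform, and add ammonium acetate to 2.5 M, linear acrylamide carrier and three volumes of ethanol. Leave overnight at −20°C, spin at full speed for 30 minutes and wash twice with cold 80% ethanol. Dry in the concentrator. Redissolving in 20 µL LC-MS water gives up to 5 µM.

Beads are quicker for 40 samples, but short oligos bind poorly, so even at 55% final isopropanol with 7.5% PEG you may lose about half of the 28-mer. They can also carry over sodium and PEG, which suppresses ionization. Oligo cleanup columns are the better shortcut.

Include untreated oligos, no-enzyme and no-SAM reactions, a processed blank without DNA, and a synthetic methylated standard, alone and mixed 1:1 with unmethylated oligo. Send two or three pilots first, with sequences, modifications and expected masses for every strand, since duplexes usually separate during analysis.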